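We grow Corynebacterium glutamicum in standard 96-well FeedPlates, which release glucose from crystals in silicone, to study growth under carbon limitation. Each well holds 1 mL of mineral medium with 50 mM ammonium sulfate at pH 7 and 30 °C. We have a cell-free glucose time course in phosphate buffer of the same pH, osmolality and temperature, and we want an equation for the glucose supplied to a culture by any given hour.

Such readings arise as water enters the silicone osmotically, dissolves the crystals and drives glucose out. An early burst contributes a mass m0, after which release proceeds at a roughly steady rate r.

The assay counts only what arrives as glucose. Ammonium lowers that amount, possibly because ammonia reacts with concentrated glucose inside the matrix, although this mechanism is unproven. Call the remaining fraction f. Summing over time gives

m = f × r × t + m0 = v × t + m0.

In your buffer, f is 1. In standard plates it falls to about one half by 20 mM ammonium and then levels off. Your medium contains 100 mM, so the buffer slope is about twice the slope you need, despite all the matching.

Because buffer data cannot reveal f, measure v directly. Incubate your complete medium without cells, assay three separate wells per time point across the run, and weigh to correct for evaporation. Convert concentrations to masses and fit both v and m0, omitting the saturating region above about 13 mg. Refit for other formulations, since one high-release silicone barely responds to ammonium.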